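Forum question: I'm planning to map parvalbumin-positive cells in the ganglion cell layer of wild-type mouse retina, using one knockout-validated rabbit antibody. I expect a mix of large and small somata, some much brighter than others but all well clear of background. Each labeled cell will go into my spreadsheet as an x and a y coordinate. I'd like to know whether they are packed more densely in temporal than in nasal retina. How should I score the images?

Best answer: Mark every clearly labeled cell once, whether bright or dim, and divide each region's count by its area. Your one validated antibody is enough.

Trouble arises when people read brightness as protein level. Large ganglion cells can look dim with one parvalbumin stain and bright with another, so ranking cell types by expression needs independent confirmation. Those stains still agree on which cells are positive, however, and your spreadsheet holds only positions. Go ahead with the rabbit stain and compare temporal and nasal densities across your mice.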